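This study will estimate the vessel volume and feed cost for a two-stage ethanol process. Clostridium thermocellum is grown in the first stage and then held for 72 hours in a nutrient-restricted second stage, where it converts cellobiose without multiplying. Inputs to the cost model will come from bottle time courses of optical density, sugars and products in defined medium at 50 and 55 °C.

Inputs will come from sulfur-limited bottles containing normal urea, no sodium sulfate and one tenth the usual cysteine (0.01 g/L). Nitrogen-free bottles would inflate projected costs, because their fermentation falters after a day and strands about half the feed, conceivably through loss of enzyme activation by ammonium.

We will exclude the initial growth, about one doubling. Yields and rates will rest on moles of cellobiose consumed less half the moles of glucose released, with that glucose costed as unfermented feed. Vessel sizing will use successive interval rates, since productivity decays, fastest at 55 °C.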